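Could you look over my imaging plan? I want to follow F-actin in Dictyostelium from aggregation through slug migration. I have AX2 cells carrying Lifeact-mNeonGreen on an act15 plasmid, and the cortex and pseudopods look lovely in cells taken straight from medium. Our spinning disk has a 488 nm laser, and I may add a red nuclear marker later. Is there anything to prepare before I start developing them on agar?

The order of a fusion matters once these amoebae develop. When mNeonGreen comes last, most of its signal can be gone in slugs, possibly because its exposed C-terminus prompts degradation. Your pictures from medium cannot reveal that.

1. Reclone as mNeonGreen, linker, Lifeact, stop codon. This is the essential change, and Lifeact tolerates it.
2. Keep the backbone and promoter for now. Moving to coaA evens out slug expression, but will not cure the fading.
3. Test the old and new versions beside an Achilles fusion, since not every lab sees the loss. Achilles normally stays bright, though its pairing with Lifeact needs validating too.
4. At fixed settings, image growing cells and both ends of roughly ten undiluted slugs per construct. After background subtraction, calculate retention as the slug median over the growth median. A value well under that of Achilles points to the tag or its placement.
5. Look for aggregates, and confirm the pattern with phalloidin.

For the nuclei, try mScarlet-I first, because mCherry fusions can clump in slugs.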